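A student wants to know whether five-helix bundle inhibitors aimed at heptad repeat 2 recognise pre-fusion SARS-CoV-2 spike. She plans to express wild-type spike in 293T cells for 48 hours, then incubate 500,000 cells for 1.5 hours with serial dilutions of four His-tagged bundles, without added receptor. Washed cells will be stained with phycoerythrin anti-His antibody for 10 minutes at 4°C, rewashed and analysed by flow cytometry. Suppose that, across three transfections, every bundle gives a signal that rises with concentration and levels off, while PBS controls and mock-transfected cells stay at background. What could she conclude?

The thing to examine is what her transfected cells carry that the mock cells don't, besides pre-fusion spike. Wild-type spike is cleaved by furin, and over 48 hours some will shed S1 and refold without any receptor. The mock control can't subtract binding to that fraction, so in principle it could be mistaken for pre-fusion recognition.

For that to explain the result, though, post-fusion spike would have to offer the site these inhibitors need. A five-helix bundle has one vacant groove that captures an available HR2 segment. In post-fusion spike, HR2 is already packed against the protein's own HR1 core in a very stable six-helix bundle, and an added inhibitor is unlikely to displace that tethered partner in 1.5 hours. In pre-fusion spike, HR2 sits in the flexible stalk below the head, where it is much more available. Even a sizeable post-fusion population should therefore mainly reduce the number of sites. Refolding intermediates could contribute, but without added receptor they should be scarce beside the pre-fusion pool.

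The washes and antibody step also allow some bound bundle to dissociate, and that loss needn't be equal across the four constructs. This could distort their ranking, but it wouldn't create a saturable signal confined to spike-expressing cells.

She can reasonably conclude that all four bundles bind cell-surface spike specifically and saturably without added receptor, and that this supports recognition of accessible HR2 in the pre-fusion form. The conformation is inferred from how the bundles bind, since the staining doesn't report it directly. She should describe the midpoints as apparent half-maximal binding concentrations rather than true dissociation constants.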